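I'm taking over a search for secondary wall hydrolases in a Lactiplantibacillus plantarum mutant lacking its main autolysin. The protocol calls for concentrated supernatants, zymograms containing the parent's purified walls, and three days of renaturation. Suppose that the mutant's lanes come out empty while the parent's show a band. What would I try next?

I'd be relying on a by-product of the activity, and genuine cases without that by-product vanish from the count. Bacterial gene duplications escape notice in this way when they omit the neighbouring fluorescent marker used to spot them. My by-product is loss of wall from the gel. Lightly cut walls probably stay knitted together, so I could dismiss enzymes that are there.

One Enterococcus faecalis hydrolase shows nothing on parental walls but clears autoclaved cells with fewer cross-links. To see whether that carries over, I'd seek a penicillin-binding protein mutant of our own strain, rather than another isolate, and confirm reduced cross-linking by muropeptide analysis. Then I'd compare autoclaved mutant and parental cells at 0.2% weight/volume, each acid-stripped and unstripped, because taking off wall polymers can either prevent digestion or assist it.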